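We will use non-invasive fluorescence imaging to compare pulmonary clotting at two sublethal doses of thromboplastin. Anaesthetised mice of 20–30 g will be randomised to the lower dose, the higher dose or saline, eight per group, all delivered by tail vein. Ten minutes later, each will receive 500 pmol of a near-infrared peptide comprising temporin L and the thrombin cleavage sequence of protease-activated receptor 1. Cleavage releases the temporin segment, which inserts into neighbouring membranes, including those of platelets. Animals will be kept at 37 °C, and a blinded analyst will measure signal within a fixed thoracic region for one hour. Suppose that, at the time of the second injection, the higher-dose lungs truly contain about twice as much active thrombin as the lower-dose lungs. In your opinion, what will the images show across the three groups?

The images depend on how much probe is cleaved and retained in the lungs while the intact peptide clears. Since the released temporin enters platelet membranes, I would first ask whether it could alter the clotting you want to measure. In roughly 1.5 to 2 mL of blood, 500 pmol gives about 0.3 µM before any distribution into tissue, whereas temporin L generally needs several micromolar or more to damage mammalian membranes. It will concentrate at clots, but it arrives ten minutes after a very rapid trigger, when most of the clot has formed. It is also too dilute to compete seriously with fibrinogen for thrombin. To erase the difference, it would have to drive substantial new clotting preferentially in the lower-dose animals, which is unlikely.

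Delivery could also matter, because obstructed vessels receive less probe. Reversing the ranking would require access to thrombin to fall by more than half in the higher-dose lungs. Sublethal embolism should be patchy, with blood still reaching many clot surfaces, so I would expect some compression of the difference at most.

The images should therefore show the strongest lung signal at the higher dose, an intermediate signal at the lower dose, and a weak, diffuse background with saline. All groups will initially show circulating probe, and contrast should develop over minutes to tens of minutes as cleaved peptide stays behind. After subtracting the saline signal, the higher-to-lower ratio should approach two or fall somewhat short, while the raw ratio will be smaller because of shared blood and tissue background.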